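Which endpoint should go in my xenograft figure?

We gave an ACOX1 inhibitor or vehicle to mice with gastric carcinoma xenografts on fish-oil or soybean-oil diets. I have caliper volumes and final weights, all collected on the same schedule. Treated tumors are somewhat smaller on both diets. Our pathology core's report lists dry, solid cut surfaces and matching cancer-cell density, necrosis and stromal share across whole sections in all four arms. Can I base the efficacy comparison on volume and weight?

Yes, you can. Size becomes unreliable when diet or treatment changes how much of a tumor consists of living cancer. That can happen with ACOX1 inhibition in fish-oil-fed mice, where fluid, necrosis and perhaps stroma may hold the bulk steady as cancer cells disappear. Efficacy then has to rest on non-necrotic, pan-keratin-positive cells across entire sections.

Your pathology report settles that concern. The tumors were solid, and their composition matched in every arm, so a gram of treated tumor holds about as much cancer as a gram of control tumor. Adjusting for viable content would multiply all groups by roughly the same number and leave their ratios unchanged.

Plot the growth curves, and show final weights with one point per mouse. Fit log weight with diet, drug and diet-by-drug terms, then report the treated-to-vehicle ratio and its confidence interval for each diet. If you test the curves too, account for repeated measurements on each animal. Mention the pathology findings in a sentence and go ahead with your figure.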